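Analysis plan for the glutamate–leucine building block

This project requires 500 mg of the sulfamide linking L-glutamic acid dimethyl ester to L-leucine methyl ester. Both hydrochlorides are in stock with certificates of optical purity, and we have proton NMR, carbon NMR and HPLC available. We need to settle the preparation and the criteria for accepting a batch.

The customary first choice, heating a sulfamoyl oxazolidinone with excess base, risks inverting either α-centre. We will therefore prepare glutamate's sulfamoyl chloride using sulfuryl chloride without base, combine it with the leucine salt on ice, add triethylamine last and allow 30 minutes at room temperature.

Paired carbon signals will count as possible diastereomers, whatever the mass shows. Because the proposed cause is unproven, acceptance will rest on isomer ratios measured before and after purification, using HPLC shown to resolve a spike of the D-leucine analogue.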